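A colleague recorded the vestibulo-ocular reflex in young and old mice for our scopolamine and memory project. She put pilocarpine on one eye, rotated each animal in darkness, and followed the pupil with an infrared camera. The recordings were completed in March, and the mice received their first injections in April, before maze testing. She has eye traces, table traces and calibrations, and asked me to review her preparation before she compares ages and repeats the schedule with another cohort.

Keep pilocarpine alone as the eye preparation, applied the same way at both ages. It normally holds a mouse's pupil small enough to follow in darkness.

The mention of scopolamine made me check the order of events. When that drug is circulating during a recording, it blocks the muscarinic receptors through which pilocarpine contracts the iris sphincter, and the pupil can remain too wide to track. That calls for weakening the adrenergic dilator too, by adding brimonidine 0.2%/timolol 0.5% drops in every group. These mice, however, finished their recordings before receiving any injection. Their receptors were free to respond, and the next cohort will follow the same order. Extra drops would only bring a risk of sedation and a slower heart rate.

She can go ahead with the usual analysis. She should correct the calibration for pupil diameter, remove quick phases, and fit sinusoids to eye and table velocity. Dividing eye amplitude by table amplitude gives the gain, which she can compare between ages at each frequency. I have no changes to request.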